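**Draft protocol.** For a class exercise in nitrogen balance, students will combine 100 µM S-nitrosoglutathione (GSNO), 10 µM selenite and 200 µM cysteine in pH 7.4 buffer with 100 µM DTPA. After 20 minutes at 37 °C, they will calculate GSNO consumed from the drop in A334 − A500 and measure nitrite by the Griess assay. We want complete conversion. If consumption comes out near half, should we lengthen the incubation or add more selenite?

**Comments.** Both options assume that leftover signal means leftover reactant. Wherever another substance responds at the same wavelength, the target seems more plentiful than it is. Insect anatomists encounter this with resilin, an elastic protein whose blue glow is hard to separate from that of the cuticle around it.

In your tubes, the second substance comes from the reaction of selenite with thiol. Students would enter its absorbance in their balance as unreacted GSNO, understating consumption.

This recipe actually exhausts GSNO in about five minutes. Secondary products then drive absorbance back up to a plateau, which persists after subtracting A500. A longer wait leaves you on that plateau, and extra selenite also obscures the extent. Change the measurement first.

1. Scan GSNO alone, add selenite followed by cysteine, and scan every 30 seconds for 30 minutes.
2. Plot A334 − A500, and watch uncorrected A480 for the rise that marks the products.
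3. Calculate consumption at the minimum as (A_start − A_min)/A_start, a lower bound if absorbance climbs afterwards.
4. Decide on completion from loss of the 334 nm band, since nitrite recovery may reach only about 70% even when no GSNO remains.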